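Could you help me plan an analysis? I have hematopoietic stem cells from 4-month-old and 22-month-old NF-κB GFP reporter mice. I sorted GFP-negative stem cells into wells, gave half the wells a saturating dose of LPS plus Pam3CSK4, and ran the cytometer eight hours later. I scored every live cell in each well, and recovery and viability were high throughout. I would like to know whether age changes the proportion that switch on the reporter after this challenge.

A quick comparison that treated wells as independent would overstate your precision, because the mouse is the replicate. The GFP-positive percentage itself is the right readout.

That percentage can mislead when it stands in for basal signaling in stem cells gated from fresh marrow. Weak chronic activity may go undetected, and strongly activated old cells may differentiate out of the gate before collection. You, however, sorted before applying a strong stimulus and then scored every live cell. A responder is counted even if its surface markers change, so proceed as usual.

1. Gate live single cells and set one GFP threshold using reporter-negative controls.
2. Average the replicate wells for each mouse and condition.
3. Subtract each mouse's unstimulated percentage from its stimulated percentage.
4. Compare these differences between ages with Welch's t-test, and show individual mice and the confidence interval.

If the old group is lower, report that fewer of its sorted cells switch on the reporter within eight hours. This conclusion needs no replating or fate tracing.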